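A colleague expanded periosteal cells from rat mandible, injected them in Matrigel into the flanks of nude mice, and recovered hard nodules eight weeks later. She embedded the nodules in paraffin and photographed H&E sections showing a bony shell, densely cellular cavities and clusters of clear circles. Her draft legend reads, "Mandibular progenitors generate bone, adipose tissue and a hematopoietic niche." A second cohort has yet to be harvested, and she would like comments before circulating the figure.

The adipose claim needs attention first. A fat cell emptied by solvents and a pocket of unresorbed Matrigel can both appear as a clear circle, and eight weeks does not guarantee that the gel has gone. These nodules could contain no fat at all.

1. Cut the existing blocks for perilipin immunostaining, which works in paraffin. For now, label the circles "clear vacuolar spaces of undetermined identity."
2. Freeze part of each remaining graft for Oil Red O, since the blocks have lost their lipid. Process fat-containing tissue identically for both stains so that negatives can be trusted.
3. Accept adipocytes where a perilipin rim is supported by lipid staining. If neither stains, report non-adipocytic spaces, probably leftover matrix. That interpretation rests on exclusion and limited evidence, and some ossicles do contain fat, so her own stains must decide.
4. Establish whether the cavities hold marrow or an inflammatory infiltrate. With native marrow alongside, search for erythroid, granulocytic and lymphoid precursors, megakaryocytes, and sinusoids carrying red cells. Endomucin-positive vessels and CXCL12-positive stroma would strengthen the case.
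5. Analyze fresh graft cells for the lineage-negative, Sca-1-positive, c-Kit-positive population, adding CD34 and CD16/32 to resolve myeloid and erythroid progenitors. Record many events, as the first population may be only around one cell in a thousand in late grafts.
6. If possible, add earlier harvests. Neutrophils and then macrophages should recede over roughly a month while progenitors persist. Cartilage is best sought at one to two weeks, before bone replaces it.
7. Assign origin by pairing rat RT1a with osteopontin or collagen II, and stain for mouse-specific CD45. Expect rat skeletal tissue and mouse blood cells.

The legend should credit her cells only with tissues confirmed in both identity and origin. "Marrow-like" is the strongest wording available without long-term reconstitution assays. Finding no fat would leave the cells' adipogenic capacity an open question.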